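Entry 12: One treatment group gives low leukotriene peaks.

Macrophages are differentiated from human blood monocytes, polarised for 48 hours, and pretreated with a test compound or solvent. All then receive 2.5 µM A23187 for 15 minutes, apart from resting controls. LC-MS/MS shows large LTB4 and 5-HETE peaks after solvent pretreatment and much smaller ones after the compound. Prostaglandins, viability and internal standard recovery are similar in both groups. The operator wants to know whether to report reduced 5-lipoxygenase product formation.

Diagnosis: Low peaks can reflect an inadequate trigger when the cells are polarised mouse bone marrow-derived macrophages. For broad profiling of those cells, 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium is a better starting point than brief ionophore, as it tends to yield more COX and LOX products. Reports on that preference are inconsistent, and anyone adopting it should verify induction locally.

These cultures came from human monocytes. A23187 is an effective stimulus in such macrophages, and the large peaks after solvent pretreatment fit that expectation.

Action: Keep the ionophore and analyse the run normally.

1. Quantify each product against its deuterated standard and normalise to cell protein.
2. Confirm that stimulated solvent wells clearly exceed resting wells.
3. For each donor, calculate percentage remaining as 100 × compound-treated amount ÷ solvent-treated amount.
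4. Test the paired amounts across donors, then repeat over a concentration series.

If the decrease is consistent, report reduced 5-lipoxygenase product formation. Showing that the compound acts directly on the enzyme requires a separate assay.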